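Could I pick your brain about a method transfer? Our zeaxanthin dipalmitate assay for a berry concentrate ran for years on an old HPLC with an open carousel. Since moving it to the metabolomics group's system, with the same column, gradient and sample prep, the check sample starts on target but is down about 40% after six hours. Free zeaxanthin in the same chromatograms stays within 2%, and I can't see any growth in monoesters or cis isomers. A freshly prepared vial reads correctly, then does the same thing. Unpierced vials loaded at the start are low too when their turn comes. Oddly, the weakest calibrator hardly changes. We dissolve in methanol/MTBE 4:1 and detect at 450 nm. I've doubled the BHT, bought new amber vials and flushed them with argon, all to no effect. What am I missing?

Your dipalmitate is most likely precipitating in a chilled autosampler. Metabolomics trays usually run near 4 °C, whereas your carousel sat at room temperature. The diester is poorly soluble in cold, methanol-rich solvent, while free zeaxanthin and your weakest calibrator stay dissolved.

Check the tray temperature, then warm a low vial to room temperature, vortex thoroughly and reinject. Recovery confirms it. Set the tray to 20 to 22 °C, save that in your method, and repeat the check sample across a full sequence.

If the tray must stay cold, dilute towards your weakest calibrator or try methanol/MTBE 1:1, injecting less if early peaks distort. If warming fails, rinse an emptied vial with MTBE and assay that for deposited ester. Rerun the affected batches with fresh calibrators, since those probably dropped too.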